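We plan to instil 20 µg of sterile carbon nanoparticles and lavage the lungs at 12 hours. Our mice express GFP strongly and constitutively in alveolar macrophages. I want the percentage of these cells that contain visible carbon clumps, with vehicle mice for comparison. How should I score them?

Mild stimulation plus a reporter makes me ask whether a response must clear a threshold, since falling short can look like incapacity. Glutamine-starved cancer cells, for unknown reasons, seem unresponsive to the drug CX-5461 until its dose is raised. With an NF-κB reporter, carbon-inflamed lungs can stain blank, probably through low sensitivity, and finding responders takes qPCR of purified cells.

But that requires a signal that depends on the stimulus. Your GFP is already abundant and merely labels the cells.

Use ordinary imaging. Prepare cytospins, stain for GFP, and identify macrophages by label and morphology. Score a few hundred per mouse for black inclusions in bright field, and report that percentage as visible uptake.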